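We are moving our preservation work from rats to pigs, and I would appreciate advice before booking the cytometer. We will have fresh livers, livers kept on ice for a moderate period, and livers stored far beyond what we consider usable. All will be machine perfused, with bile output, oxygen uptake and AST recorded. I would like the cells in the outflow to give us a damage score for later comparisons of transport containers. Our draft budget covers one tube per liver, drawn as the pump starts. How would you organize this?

Spend part of the budget on choosing when to sample. In rats, the hepatocyte share of the earliest outflow can be several times lower after severe cold injury than after moderate injury, because the worst organs yield intact hepatocytes later. If pigs behave similarly, your tube could favor the worst container. The rat evidence is slim, and pigs need their own validation.

1. Run a pilot with all three storage conditions, keeping temperature, pressure limits and duration constant and scaling volumes to the organ.
2. Save the initial outflow, the mixed perfusate after the entire recirculation, and a final fresh flush separately. Three hours of recirculation is a reasonable starting point.
3. Concentrate and stain the cells within an hour, using markers verified in pigs.
4. Calculate 100 × hepatocytes / all nucleated cells, and record absolute counts.
5. Adopt a fraction whose share increases from fresh to moderate to severe, rising with AST and falling with bile output and oxygen uptake.

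The recirculated perfusate is your leading candidate, because it accumulates the late release. Use the score to compare groups only.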